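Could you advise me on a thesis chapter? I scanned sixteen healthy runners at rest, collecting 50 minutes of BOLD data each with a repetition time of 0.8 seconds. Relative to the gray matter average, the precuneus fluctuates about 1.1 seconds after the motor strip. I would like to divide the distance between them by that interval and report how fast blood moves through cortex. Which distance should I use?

Dividing distance by lag is the familiar move, but it assumes that something traveled between those regions. Your interval most likely reflects a slower hemodynamic response in the precuneus. Response timing varies by seconds, against roughly half a second for arterial arrival, so I would drop the velocity.

Labs have reached differing conclusions here, so test this in your runners:

1. Rebuild the map using 0.01–0.1 Hz filtering, 0.2-second sampling and a ±6-second search. Discard peak correlations below about 0.3, validating that cutoff with an autocorrelation-adjusted null.
2. If you can rescan, present a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated area's average.
3. Separate resting networks using spatial then temporal independent component analysis, and map lags against each network's time course.
4. Center these maps, correlate each with your global map where they overlap, and test Fisher-transformed correlations across runners.

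A checkerboard match shows that simultaneous input can produce the pattern. A network match means that regressing out the global signal will leave similar delays behind.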